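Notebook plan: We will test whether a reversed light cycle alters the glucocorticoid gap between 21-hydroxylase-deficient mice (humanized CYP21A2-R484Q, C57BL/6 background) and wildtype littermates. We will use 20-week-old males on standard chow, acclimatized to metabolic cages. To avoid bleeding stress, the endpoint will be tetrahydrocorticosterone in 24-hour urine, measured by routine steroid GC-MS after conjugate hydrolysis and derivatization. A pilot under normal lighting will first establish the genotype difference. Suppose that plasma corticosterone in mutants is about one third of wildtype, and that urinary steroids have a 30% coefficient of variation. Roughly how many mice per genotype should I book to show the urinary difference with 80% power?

If urine mirrored plasma, we would have an easy calculation. A threefold difference is 1.1 natural log units, and a 30% coefficient of variation gives a log standard deviation of about 0.29. With an effect of nearly four standard deviations, three or four mice per genotype would do.

But we are borrowing an endpoint from human steroid profiling, where it works because glucocorticoids leave mainly in urine, largely as conjugated tetrahydro metabolites. Mice send much of their corticosterone output into feces, and their urinary products include 20-reduced, hydroxylated and acidic metabolites that a routine panel can miss. Their hepatic steroid reduction also depends on sex, with males generally having less 5α-reductase activity. We therefore risk finding tetrahydrocorticosterone at or below the quantification limit even in wildtype males. Hydrolysis cannot release a metabolite that was scarcely made, and extra animals cannot separate two groups of nondetects.

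Our other worries are smaller. Acclimatization should limit cage stress, a full 24-hour collection covers the daily peak under either lighting schedule, and chromatography with mass detection should distinguish accumulated precursors from the analyte.

We can keep the noninvasive collection by measuring corticosterone itself, which is measurable in mouse urine and does not depend on that reductive pathway. Its excretion follows free hormone over the whole day, so the gap could be smaller than the plasma figure suggests. Eight mice per group would give us 80% power for about a 1.6-fold difference at the assumed variability.

Let's book eight males per genotype and change the endpoint to 24-hour urinary free corticosterone by LC-MS/MS. We should not power the study on tetrahydrocorticosterone. Its failure is unproven, but we think it more likely than not to be too scarce in these males to show the difference at any practical group size.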